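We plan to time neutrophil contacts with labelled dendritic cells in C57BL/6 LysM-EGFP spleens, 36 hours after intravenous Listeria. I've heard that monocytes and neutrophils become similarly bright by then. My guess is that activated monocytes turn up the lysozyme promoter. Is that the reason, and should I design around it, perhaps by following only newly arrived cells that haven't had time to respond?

Yes, design around it. The resting pattern of bright neutrophils and dimmer monocytes does not hold in these spleens at 36 hours, so a contact you credit to a neutrophil could belong to a monocyte.

Your explanation is possible, but the cause has not been established. Cells may alter their reporter output, or the original population may be replaced by recruits that already differ in brightness. Following newcomers is therefore no safeguard, and the practical answer is the same under either account.

Without another marker, describe your measurements as contacts between myelomonocytic cells and dendritic cells. To see whether your particular conditions permit more, stain three or so spleens at 36 hours, and as many uninfected ones, for viability, CD11b, Ly6C and Ly6G (1A8). Gate with EGFP ignored, then compare green histograms at matched settings below saturation. You would need separation in both groups, confirmed in your imaging, to rely on intensity.

As your question concerns neutrophils specifically, give them an independent label in a spare channel and time only the contacts made by cells carrying it.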